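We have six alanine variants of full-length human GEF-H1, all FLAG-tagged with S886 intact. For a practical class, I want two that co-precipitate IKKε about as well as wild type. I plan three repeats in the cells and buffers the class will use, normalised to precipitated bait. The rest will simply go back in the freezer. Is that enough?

This resembles a contact-mapping screen, where a mutation's side effects can be mistaken for its intended effect. S399A, for instance, loses IKKε by boosting inhibitory phosphorylation at S886. Anyone claiming that a residue is needed for binding should therefore measure that phosphorylation and repeat the test on an S886A background.

The mistake arises only when you explain why a variant fails, however, and you are just choosing ones that work. Some of yours may well be switched off through S886, but they would be equally useless to your class whatever the reason. Run the six beside wild type as planned, without double mutants, and take two that consistently match it.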